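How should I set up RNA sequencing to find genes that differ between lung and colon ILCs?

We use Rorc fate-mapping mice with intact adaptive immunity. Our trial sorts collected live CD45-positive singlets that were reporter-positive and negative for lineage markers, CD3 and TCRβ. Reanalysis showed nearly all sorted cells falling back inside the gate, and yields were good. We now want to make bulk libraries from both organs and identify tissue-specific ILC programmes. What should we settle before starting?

Settle what is in the tubes, because reanalysis only shows that the sorter followed your gate. Reporter-labelled αβ T cells with reduced CD3 and TCRβ satisfy that gate too, and can represent roughly 40–80% of it. If their share differs between organs, T cell genes will look like a tissue-specific ILC programme.

Add CD5 in a separate channel, since it remains bright on these T cells. Within your present gate, sort the CD5-negative cells for sequencing, drawing the line from a fluorescence-minus-one control and each sample's T cells. Record the CD5-positive fraction, f, for every mouse and organ, and publish the plots. Expect only (1 − f) times your earlier yield. That factor corrects cell counts, but it cannot repair a mixed expression profile, so sort afresh.

This approach has had limited testing, so collect the CD5-positive fraction as well. Before making libraries, compare Trac and Trdc in both fractions by quantitative PCR, using αβ T cells, γδ T cells and non-T cells as references. Abundant Trac in the rejected fraction supports T cell identity, although it does not prove rearrangement.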